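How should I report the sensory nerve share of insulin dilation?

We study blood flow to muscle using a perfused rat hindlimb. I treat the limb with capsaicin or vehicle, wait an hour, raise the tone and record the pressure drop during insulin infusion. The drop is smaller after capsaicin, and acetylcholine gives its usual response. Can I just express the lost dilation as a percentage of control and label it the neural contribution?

First test the nitric oxide (NO) part of the acetylcholine response by itself. In separate limbs, perfuse 10 µM indomethacin for 15 minutes and leave it running, contract with 70 mM KCl swapped for equimolar sodium, and give 100 nM acetylcholine for one minute. Compare capsaicin with vehicle at baseline and at your insulin time. A weakened response despite normal dilation to the NO donor SNAP indicates impaired endothelium.

This matters because insulin dilates largely through NO. The calcitonin gene-related peptide that capsaicin releases can remove nearly all stimulated NO production within an hour. Your ordinary acetylcholine check would miss that, because prostanoids substitute and hyperpolarization persists. The evidence is from one laboratory's rat mesenteries, so both the effect and the doses need checking in hindlimb.

Then repeat your insulin comparison at equal tone, with indomethacin plus at least 45 minutes of 100 µM nitro-L-arginine. If vehicle limbs still dilate more, nerves probably contribute. Otherwise, NO loss or nerves working through NO could explain it. For now, label your percentage "capsaicin-sensitive".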